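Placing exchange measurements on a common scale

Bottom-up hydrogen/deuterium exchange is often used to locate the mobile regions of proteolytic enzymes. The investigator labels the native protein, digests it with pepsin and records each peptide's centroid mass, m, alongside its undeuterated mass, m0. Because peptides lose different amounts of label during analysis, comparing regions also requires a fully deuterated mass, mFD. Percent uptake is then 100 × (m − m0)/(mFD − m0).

Obtaining mFD by denaturation alone can fail for an active protease. Even in 6 M guanidine, some molecules may work long enough to cleave their unfolded neighbors, and a preference for short substrates is no guarantee of safety. Peptides containing the enzyme's target residues then vanish from the control.

Two preparations are therefore made. In the first, the folded enzyme is saturated with a tight-binding active-site inhibitor, and inactivity is confirmed by assay. A provisional treatment is a 13-fold molar excess for 30 minutes at 25 °C. The second contains solvent in place of inhibitor, since covalent modification can make the catalytic peptide undetectable at its normal mass. Each spends about three hours at 25 °C in 6 M deuterated guanidine with reductant, with deuterium fraction and workup matched to the experiment.

The first preparation supplies mFD for cleavable peptides, and the second supplies it for any surviving catalytic peptide. Peptides lacking both values are reported uncorrected. This practice rests on qualitative evidence from one enzyme, so susceptibility should be judged by comparing both preparations' intensities with the undeuterated reference.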